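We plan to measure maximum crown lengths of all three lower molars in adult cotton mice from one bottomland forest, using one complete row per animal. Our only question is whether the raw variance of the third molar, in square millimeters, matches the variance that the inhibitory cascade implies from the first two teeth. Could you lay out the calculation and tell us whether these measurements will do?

Your lengths will do. The choice between length and length-times-width area matters in cotton mice when you ask whether the average third molar is above or below prediction, since it is above by length and below by area. It also matters for the variance of that tooth's share of the row. You are asking about raw variance, however, and raw variances and covariances behave much alike under the two measures in this species. The ordinary calculation is appropriate.

1. Measure each crown in a consistent orientation, excluding rows in which damage obscures a tooth's maximum length. Leave the values in millimeters, without dividing by the first molar or the row total.
2. Calculate the sample variances of M1, M2 and M3, along with the covariance of M1 and M2. Use the same animals for all four quantities.
3. Obtain the prediction. The cascade states that M3/M1 = 2(M2/M1) − 1, which rearranges to M3 = 2 × M2 − M1. The predicted variance is therefore 4 × Var(M2) + Var(M1) − 4 × Cov(M1, M2).
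4. Subtract this from the observed Var(M3). A positive difference means the third molar varies more than the model implies, and a negative one means it varies less.
5. Resample whole animals with replacement a few thousand times, keeping each animal's three teeth together. Recalculate both the observed and predicted variance every time, because both are estimates.
6. Take the 2.5th and 97.5th percentiles of the resampled differences as a 95% interval. If it excludes zero, report a mismatch and its direction. If it includes zero, report no clear departure.

Go ahead with three lengths per mouse, and present the observed variance of crown length, its predicted value and the interval for their difference.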